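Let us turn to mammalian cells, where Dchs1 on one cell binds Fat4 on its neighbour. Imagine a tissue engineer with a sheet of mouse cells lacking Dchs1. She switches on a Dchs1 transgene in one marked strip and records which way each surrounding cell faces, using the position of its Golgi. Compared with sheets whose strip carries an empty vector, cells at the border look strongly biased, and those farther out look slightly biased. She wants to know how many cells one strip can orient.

Put the same transgene into a strip within a sheet that lacks Fat4 throughout, and give that sheet its own empty-vector baseline. This shows her what changes when the binding partner is missing. Her present comparison credits every difference to signalling, but distant cells may shift without it, and a signal that reaches one cell can then appear to reach two.

Why another baseline? The two knockouts need not start with the same polarity. She therefore needs four kinds of culture, matched for parental line, density and induction. If resources are tight, these come before a wild-type positive control.

Next, she stains cell outlines and numbers each cell by its distance from the strip, watching for gaps and setting aside cells between two sources. She scores blind, calculating (cells facing the strip − cells facing away)/(all cells, including sideways ones) at each distance. She starts with at least five independent cultures per condition and uses their variance to decide how many more she needs.

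Now she takes transgene minus empty vector in the Dchs1 knockout, and does the same in the Fat4 knockout. She subtracts the second difference from the first and calculates a confidence interval across cultures. Her range ends at the farthest distance where an excess remains in the direction of the border response, with every nearer position responding too.

Then she checks the logic. Border cells lacking Fat4 should not clearly reorient. If they do, she cannot treat that control as unable to signal. She also asks whether each outer cell follows its inner neighbour, since changes that ignore the neighbour argue against relay.

Remember the limits. The arithmetic assumes similar nonspecific effects in both knockouts, and a small sample can miss weak relay. Nor can she borrow a range from flies, where even larval and adult tissues respond differently. She has to measure it in her own cells.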